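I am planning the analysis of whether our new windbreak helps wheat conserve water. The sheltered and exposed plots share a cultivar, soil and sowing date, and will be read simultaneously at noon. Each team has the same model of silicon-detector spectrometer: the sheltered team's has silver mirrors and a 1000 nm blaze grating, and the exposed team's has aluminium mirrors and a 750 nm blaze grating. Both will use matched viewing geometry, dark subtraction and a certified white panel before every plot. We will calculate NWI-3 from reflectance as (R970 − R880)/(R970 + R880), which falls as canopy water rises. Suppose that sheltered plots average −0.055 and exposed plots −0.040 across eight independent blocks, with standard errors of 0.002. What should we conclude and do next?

A difference of 0.015 is about five times its standard error, and its sign suggests wetter sheltered wheat. Chance is an unlikely explanation, and simultaneous readings with matched geometry deal with changing sunlight. However, all eight blocks repeat the same pairing of instrument and treatment, so I need to know whether the optics could produce that gap.

My first suspect is the different throughput of the mirrors and gratings. That fails, because a multiplicative sensitivity cancels when I divide by the white panel. Dark subtraction likewise handles detector offset. What would survive is light registered at the wrong wavelength, since wheat and the panel have very different spectra.

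A grating sends second-order 485 nm light to the 970 nm position, and 440 nm light to 880 nm. An order-sorting filter would stop this, but none is specified. A 1000 nm blaze is most efficient in second order near 500 nm, almost exactly the troublesome wavelength, whereas a 750 nm blaze peaks near 375 nm. Would silver mirrors suppress it? No, silver loses reflectivity mainly in the ultraviolet and violet and reflects 485 nm well. Silicon also responds weakly at 970 nm, which magnifies any leak there.

Now I can work out the sign. The panel reflects blue strongly, while wheat absorbs it. Leakage therefore inflates the reference much more than the canopy signal, lowering apparent R970, probably most in the sheltered instrument. That mimics wetter wheat. The two indices correspond to R970/R880 ratios of about 0.896 and 0.923, so roughly three percent of extra contamination in that reference would explain everything.

I am fairly confident of that direction, but the leak remains a risk, since internal filters may already block it. I would not yet credit the windbreak.

Next I would have both instruments read the same sheltered and exposed plots, with and without a long-pass filter cutting on near 700 nm, taking fresh panel readings for each configuration. If filtering brings the instruments into agreement and both still show the gap between plots, I will accept that the sheltered canopy holds more water.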